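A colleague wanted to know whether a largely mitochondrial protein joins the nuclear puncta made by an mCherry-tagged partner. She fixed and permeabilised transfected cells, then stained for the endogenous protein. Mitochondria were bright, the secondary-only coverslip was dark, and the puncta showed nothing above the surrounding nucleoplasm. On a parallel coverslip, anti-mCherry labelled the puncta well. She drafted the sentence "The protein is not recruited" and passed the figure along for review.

Before keeping that sentence, test the same antibody on puncta that visibly contain a fluorescent version of its target.

None of the present controls does this. Bright mitochondria show that the antibody works in mitochondria. The anti-mCherry result is more tempting, but it shows only that another antibody can reach another epitope. The target could be present with its epitopes hidden, and every panel would look the same.

Start by building a GFP fusion that retains the region the antibody recognises and can reach the nucleus. Here that means removing the mitochondrial targeting sequence. Express it by itself and together with the mCherry partner, alongside fresh experimental coverslips and the existing controls. Apply the original antibody and protocol, using a far-red secondary for the whole set.

Select puncta in the GFP image, since the antibody image may not show them at all. Subtract background, then divide punctum intensity by adjacent nucleoplasmic intensity, once for GFP and once for the antibody. Verify that diffuse or cytoplasmic fusion stains in the same cells, which establishes that the construct is recognised. Include faintly expressing cells, and choose exposures for endogenous staining independently.

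The wording then depends on what happens in the partner's puncta.

- If both channels are enriched, her negative supports "no detectable enrichment".
- If GFP is enriched and the antibody is not, she should write "recruitment is undetermined".
- If GFP never enters them, the antibody is still untested in that location.

For a blind assay, she could repeat the control with a different fixative, permeabilisation or antibody, or tag the endogenous gene. These remedies are unproven, and the failure itself rests on limited qualitative evidence, so her original reading may yet hold. Whatever happens, the artificial fusion measures only detectability. It cannot establish that the native protein is recruited or binds the partner.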